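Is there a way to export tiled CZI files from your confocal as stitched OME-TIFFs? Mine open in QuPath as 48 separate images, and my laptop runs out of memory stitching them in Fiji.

Yes. The easiest route is to stitch in ZEN on the acquisition computer or an analysis workstation. In ZEN Blue, choose Stitching in the Processing tab, select New Output and enable Fuse Tiles. Use DAPI or another channel with plenty of structure as the reference for all channels, then save a new CZI, keeping the original. Menu names vary a little between versions.

QuPath should open that CZI directly as one image, so you may not need to convert it. If you do need OME-TIFF, use ZEN's OME-TIFF export, or choose File, Export images, OME-TIFF in QuPath. The QuPath route can write a tiled pyramid, which is much easier on a laptop because only the region being viewed is loaded. Use lossless compression such as ZLIB, and check that the pixel size and channels have carried over.

If ZEN will not stitch the file, check whether it has 48 scenes. That would mean the fields were saved as separate positions, which you can still stitch from their stage coordinates provided they overlap.

For that, or if you cannot get access to ZEN, use the BigStitcher plugin in Fiji. Import the CZI, resave it as multiresolution HDF5, align the tiles and fuse with the virtual or cached option, so the whole mosaic never has to sit in memory. Give Fiji about three quarters of your RAM, and work from a local drive with plenty of free space. If these are z-stacks and you only need a 2D overview, projecting each tile first will greatly reduce the memory required.

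For future scans, define a single tile region with about 10% overlap and stitch it before leaving the microscope. Zoom in on a few seams before analysis, since doubled nuclei there will inflate cell counts.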